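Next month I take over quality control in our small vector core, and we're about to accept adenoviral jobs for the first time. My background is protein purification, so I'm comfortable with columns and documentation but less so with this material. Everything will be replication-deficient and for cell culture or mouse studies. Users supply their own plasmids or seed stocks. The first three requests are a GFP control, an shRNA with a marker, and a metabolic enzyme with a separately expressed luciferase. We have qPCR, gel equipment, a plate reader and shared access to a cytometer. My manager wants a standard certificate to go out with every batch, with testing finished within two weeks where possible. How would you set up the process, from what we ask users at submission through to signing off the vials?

I'd use three checkpoints, with limits agreed beforehand.

- At submission, require biosafety approval, full sequence and passage history. Sequence incoming material and flag repeated promoters or polyadenylation signals, which can recombine. Even human and simian CMV in tandem are similar enough to risk deleting the gene between them, so suggest an unrelated pair such as CMV and EF1α.
- During production, bank seed, limit passages and handle constructs separately.
- At release, certify particles (A260), infectious titre (hexon staining), their ratio (typically below 50), genome sequence, expression, sterility and mycoplasma. Screen for replication-competent virus by E1 qPCR, controlling for HEK293 DNA. For mice, add endotoxin and an A549 replication assay.

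Sequence packaged DNA and inspect the reads, since a working marker or luciferase doesn't prove the shRNA or enzyme survived. Start sterility and A549 cultures first, as they need at least two weeks, and rehearse everything on the GFP job.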